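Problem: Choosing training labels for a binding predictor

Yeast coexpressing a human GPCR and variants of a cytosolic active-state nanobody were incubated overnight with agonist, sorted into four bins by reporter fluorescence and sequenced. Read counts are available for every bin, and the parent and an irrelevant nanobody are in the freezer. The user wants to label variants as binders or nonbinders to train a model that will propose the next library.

Bin positions arise from surface receptor abundance multiplied by signaling per receptor. A pocket binder competes with G protein but can apparently also chaperone receptor outward, raising stimulated output twofold to over tenfold without changing baseline. Other pairs inhibit, so labeling dim variants as binders could invert your training set. First compare the parent with the irrelevant nanobody, in library format, at zero and maximal agonist, subtracting background. Orient provisional labels by that result. Evidence for enhancement is narrow, so test binding directly for variants from both extremes before training.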